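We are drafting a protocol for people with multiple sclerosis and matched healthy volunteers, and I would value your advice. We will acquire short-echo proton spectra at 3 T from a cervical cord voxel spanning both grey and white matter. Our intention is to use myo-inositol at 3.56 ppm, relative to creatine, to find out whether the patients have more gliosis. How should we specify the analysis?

Specify glycine as well as myo-inositol in a basis set matched to your sequence, because the two overlap at 3.56 ppm. In mouse lumbar grey matter at 9.4 T, glycine contributes substantially, and its fitted level increases at the peak of experimental autoimmune encephalomyelitis. Myo-inositol then usually fits too poorly to tell whether it increases too. A larger peak is therefore not automatically gliosis.

Fit pilot spectra from patients and volunteers with and without glycine. Compare the residuals, inspect the correlation between the two estimates, and count unreliable fits in each group. Rejecting fit standard deviations above 15% is one workable starting rule.

Is fitting both sure to solve the problem? No. The mouse pattern has not been established in people, cervical cord or white matter, and separation is harder at 3 T. Even a flat residual can conceal two estimates trading against each other.

Make glycine plus myo-inositol your prespecified outcome, split it only if both groups show reliable separation, and claim gliosis only with independent evidence.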